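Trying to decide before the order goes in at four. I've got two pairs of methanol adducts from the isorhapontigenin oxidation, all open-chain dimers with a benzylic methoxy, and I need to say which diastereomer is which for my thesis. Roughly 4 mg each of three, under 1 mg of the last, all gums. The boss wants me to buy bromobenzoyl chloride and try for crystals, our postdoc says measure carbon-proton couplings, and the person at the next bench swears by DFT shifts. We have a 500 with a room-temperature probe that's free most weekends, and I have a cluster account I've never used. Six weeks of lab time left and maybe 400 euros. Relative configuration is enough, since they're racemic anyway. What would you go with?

I'd compare carbon shifts within each pair, use DFT as a cross-check, and skip the bromobenzoyl chloride. Acylating several phenols on a flexible gum could consume your material without giving a crystal, whereas NMR returns it. Spend the money on deuterated solvent and perhaps a solvent-matched Shigemi tube.

Your adducts are probably 8-O-4' linked, but don't rely on the neolignan rule of large coupling for threo and small for erythro. In DMSO-d6, both isomers of such stilbene ethers can give 6 to 7 Hz and the same ROESY contacts, probably through rotamer averaging. Acetone-d6 can separate the alcohols' couplings but may not help with ethers.

1. This weekend, record proton, carbon, HSQC, HMBC and ROESY spectra in one solvent, such as acetone-d6. Confirm that each pair really shares its connectivity, and measure the proton coupling between the two stereocentres.
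2. For an 8-O-4' pair, locate C-7' by HMBC from the methoxy. Provisionally call the isomer with both C-7' and C-8' further downfield threo, expecting only about 0.5 to 1 ppm. Your ring methoxyls could alter this pattern, hence the DFT. Compare literature shifts only for the same solvent and C-7' substituent.
3. For the smallest sample, settle for proton and HSQC data, plus HMBC if you can get it. Narrow the carbon window to resolve a few tenths of a ppm.
4. Start on the cluster this week with your bench neighbour's help. Run a conformer search, optimisation and Boltzmann-weighted shift calculation for one enantiomer of each diastereomer, at a level DP4+ was parameterised for. Having both experimental datasets also lets you use CP3, which is designed for assigning pairs.
5. For another linkage or ambiguous shifts, measure the two- and three-bond carbon-proton couplings on the 4 mg samples using HSQC-HECADE or an IPAP-HSQMBC. Allow a night to a full day each, and ask your postdoc to set up the first on the complete pair. Apply Murata's J-based analysis. If the two protons are anti, at roughly 8 to 10 Hz, the carbon couplings cannot distinguish the diastereomers, so you need ROESY contacts between the substituents. Values around 5 to 7 Hz suggest mixed rotamers, and the calculations then matter more.

Should the methods still disagree at week four, report that pair as tentative with both sets of evidence, which is defensible in a thesis.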